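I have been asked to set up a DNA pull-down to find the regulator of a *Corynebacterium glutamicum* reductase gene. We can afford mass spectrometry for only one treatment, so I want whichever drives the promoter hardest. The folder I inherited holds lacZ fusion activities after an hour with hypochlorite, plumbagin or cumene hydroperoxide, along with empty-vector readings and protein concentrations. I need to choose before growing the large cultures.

I will pick the treatment from transcript levels. Oxidants can inactivate β-galactosidase and may slow its translation, so the best inducer could look weakest in that folder. Dead enzyme still counts as protein, and an empty vector only shows background, so neither would warn me. Nor would solvent or survival checks.

That means three fresh cultures per condition, each split for RNA and extract. I need quantitative RT-PCR on the reductase transcript, lacZ and 16S rRNA, with controls lacking reverse transcriptase. If 16S holds steady and amplification doubles each cycle, I subtract its Ct from each target's to get ΔCt, then take 2^(ΔCt control − ΔCt treated). The highest native induction gets the pull-down.

Can I still monitor the large cultures by enzyme? Damage at our doses is poorly documented, so I must test it. I will give untreated LacZ extract an hour with each agent or solvent, withholding reducing agents until the assay. I will also treat a constitutive fusion and see whether activity drops relative to its mRNA. A loss beyond replicate scatter in either test rules out that dose for enzyme readings.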